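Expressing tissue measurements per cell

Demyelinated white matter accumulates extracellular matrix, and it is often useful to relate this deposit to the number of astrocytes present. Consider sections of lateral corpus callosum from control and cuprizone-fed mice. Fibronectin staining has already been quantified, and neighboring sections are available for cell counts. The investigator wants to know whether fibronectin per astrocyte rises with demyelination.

Most people would divide by S100B counts, since the filled somata segment easily. Yet S100B, nearly complete among GFAP-positive cells at the demyelinating midline, can miss roughly a third laterally, and more in controls. That inflates the ratios unequally.

Choose the denominator by coverage. Co-stain lateral sections from both groups for S100B, GFAP and SOX10. Among SOX10-negative cells carrying either astrocyte marker, calculate the fraction each labels. Use the marker with high, similar coverage across groups, favoring GFAP in lateral lesions. Evidence for the shortfall is limited, so measure it locally.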